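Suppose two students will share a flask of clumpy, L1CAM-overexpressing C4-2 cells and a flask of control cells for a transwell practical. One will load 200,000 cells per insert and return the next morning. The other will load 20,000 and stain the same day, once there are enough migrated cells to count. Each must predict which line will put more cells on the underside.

1. What should each student expect? The first should find fewer L1CAM cells than controls, and the second should find more.
2. Why might the overnight count mislead? Taken alone, it suggests that L1CAM simply suppresses motility, when the sticky cells are probably holding each other on the crowded membrane.
3. What should they do? They should run 2 × 10⁵ cells for 16 hours beside 2 × 10⁴ for the shorter time in 24-well inserts, report each test-to-control ratio, and track single cells before claiming anything about individual motility.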